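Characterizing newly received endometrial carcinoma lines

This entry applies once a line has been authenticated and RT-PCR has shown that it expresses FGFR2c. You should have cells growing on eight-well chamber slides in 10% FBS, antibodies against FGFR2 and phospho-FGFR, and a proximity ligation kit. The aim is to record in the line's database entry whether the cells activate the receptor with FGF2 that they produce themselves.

1. At 60–70% confluence, wash and refeed the primary slides with 10% FBS for 16 hours. Customary starvation can deplete cellular FGF2 and conceal the activity being tested.
2. Give companion slides 0.5% FBS. Concealment is documented in just one line, and findings in other cell types differ, so check every arrival.
3. Treat both groups for the final 30 minutes with or without 10 ng/mL FGF2, each with or without 300 nM infigratinib. Match vehicle and include 5 µg/mL heparan sulfate. These wells establish responsiveness and FGFR dependence.
4. Fix for 30 minutes in 4% paraformaldehyde, run the assay, and score puncta per nucleus. Single-antibody controls define background.
5. Stain for FGF2 in both groups without added ligand. Accept a starved negative only when expression is preserved, because stimulated controls can pass even after the cells' own supply fails.
6. Follow up inhibitor-sensitive basal signal with anti-FGF2 versus matched IgG, and with FGF2 knockdown, because serum itself might activate the receptor.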